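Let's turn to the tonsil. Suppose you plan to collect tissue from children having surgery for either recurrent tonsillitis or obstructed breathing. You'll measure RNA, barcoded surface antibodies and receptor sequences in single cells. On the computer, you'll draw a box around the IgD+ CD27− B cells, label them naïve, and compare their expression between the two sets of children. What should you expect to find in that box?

You should expect naïve cells, but you'll have to find out what comes with them. In human blood gated this way, nearly a third of the box can be cells that the combined data classify as memory. That share can move with disease, so a difference in mixture can look like a difference inside the cells. For tonsil, treat this as a risk, and don't borrow the number.

Even in blood, labs get different answers. Fluorescence-sorted naïve cells appear much cleaner, though the evidence is limited. Perhaps the markers miss some memory cells, or perhaps sequencing detects CD27 poorly. We don't know.

So how do you check? First, draw the ordinary gate and see whether CD27 resolves an IgD+ CD27+ population. On a cytometer, you'd judge that against a fluorescence-minus-one control. But don't plot your selected cells on those axes again and call them pure. Of course they're in the box. That's how you chose them.

Second, and this is the step to remember, look at the heavy chains from a few children in each group. Record each sequence's isotype and count its mutations from germline, with memory cells alongside as your positive control. You need the counts because memory cells can be unswitched. You also need judgement, because light mutation alone doesn't establish contamination.

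Third, if memory-like sequences are common, review your staining. Only then try non-linear gates keeping cells low to middling for CD20 and CD24, and middling for CD21. In blood data, those can remove about a third of the intruders without fixing the disease bias. They lose cells and may not transfer to tonsil, so recheck purity and yield.

Finally, decide. If contamination is unequal between groups, measure it in each child and confirm your findings in individually classified cells. If both groups are unswitched and almost unmutated, keep your original box.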